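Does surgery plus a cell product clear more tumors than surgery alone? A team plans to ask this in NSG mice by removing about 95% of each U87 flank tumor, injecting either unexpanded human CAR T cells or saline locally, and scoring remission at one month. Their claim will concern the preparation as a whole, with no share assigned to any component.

Randomize the mice and compare remission against saline as planned. Let S be the remission rate with surgery and saline, T the increment from T cells themselves, and C the further increment from the CAR. Treated mice show S + T + C, so subtracting the saline rate gives T + C.

In this model, unexpanded cells without CARs clear most or all remnants, which obstructs attempts to isolate C. Here, however, T belongs to the effect being sought. Report the difference in remission rates, with its confidence interval, as the whole product's benefit.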